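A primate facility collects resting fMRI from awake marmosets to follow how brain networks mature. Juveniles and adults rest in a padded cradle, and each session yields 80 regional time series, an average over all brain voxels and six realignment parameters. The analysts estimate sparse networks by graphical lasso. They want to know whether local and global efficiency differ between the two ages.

Write a regional series as xᵢ = aᵢ + bᵢg + eᵢ, where g is the brain-wide average and eᵢ is uncorrelated with it. Movement disturbs many voxels together, so part of its effect enters g. The regional covariance is then

Cov(x) = bbᵀVar(g) + Cov(e).

The first term can differ between restless and calm animals even when their neural coupling is identical.

There appear to be two ways to remove it. We can estimate the network from e, or append g and let partial correlation condition on it. Provided the joint covariance is invertible, the regional block of its inverse equals Cov(e)⁻¹, so without a penalty the routes agree.

Graphical lasso, however, chooses the precision matrix Θ to maximize

log det Θ − tr(SΘ) − λΣ|Θᵢⱼ|,

where S is the sample covariance and the sum covers off-diagonal entries. Edges to g are penalized too, so agreement is no longer guaranteed. In practice, appending g leaves motion associations as they were, while prior regression weakens them. Shrinkage of those edges is a plausible but unproven explanation. Nor is the estimator sufficient alone: it remains sensitive to motion at about 5–25% density, becoming largely insensitive only above that.

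This leads to the procedure.

1. Remove drift, white matter and cerebrospinal fluid signals, the six realignment parameters, their preceding values and the squares of both.
2. Regress each series on g by ordinary least squares and retain eᵢ. Carry along an unregressed copy, because removing g can distort age differences.
3. Fit both versions, tuning each animal's λ to matched densities across roughly 2–50%.
4. At each density, correlate efficiency with mean framewise displacement. Compare versions with a paired bootstrap over animals.
5. Fit efficiency ~ age group + mean displacement + mean connectivity, the last being the animal's average pairwise correlation. If juveniles move more, this may also remove real maturation.

The empirical support is slim and comes from humans, so let step 4 establish whether it holds in marmosets.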